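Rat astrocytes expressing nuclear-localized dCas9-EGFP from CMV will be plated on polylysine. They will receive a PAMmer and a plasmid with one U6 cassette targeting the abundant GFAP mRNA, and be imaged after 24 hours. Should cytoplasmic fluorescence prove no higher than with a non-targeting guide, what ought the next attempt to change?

The draft drives a probe hard without asking whether its controlling partner can keep up. Copies beyond that capacity add background. Likewise, reporters meant to be degraded unless an RNA protects them glow regardless when overproduced, probably by outpacing their removal.

Here, unloaded dCas9 could make a working spacer look inactive. One cassette can fail in CMV-driven U2OS cells, probably from insufficient guide. In astrocytes, that remains a suspicion to test.

1. Keep the spacer, and build plasmids with three and six complete U6 cassettes.
2. If possible, switch to Tet-On dCas9, titrating from 1 µg/mL doxycycline until guide-free cytoplasm is dark.
3. Compare one, three and six copies against copy-matched non-targeting controls. If guide is limiting, the cytoplasmic-to-nuclear ratio should increase with cassette number.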